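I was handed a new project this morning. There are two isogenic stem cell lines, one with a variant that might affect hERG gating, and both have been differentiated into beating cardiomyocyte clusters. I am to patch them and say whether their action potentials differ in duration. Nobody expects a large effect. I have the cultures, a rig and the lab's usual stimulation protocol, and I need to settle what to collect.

These cells have no steady resting potential, so a beat's starting voltage depends on when it fires. If my lines drift apart late in diastole, an early stimulus could make them start alike and probably repolarise more alike too. I would have controlled rate and lost the effect.

So I need a minute or two of free beating first, with no holding current. I will name free-running and paced APD90 as endpoints now and correct for both tests. From at least ten consecutive steady beats, I also want take-off voltage, upstroke speed and APD20. The lowest diastolic voltage would not tell me where a beat starts.

For pacing, I will stay around 1 Hz and lower if the cells allow. Going faster would weed out the long action potentials I am looking for, so I must count capture failures.

What if only free beating differs? If the longer-APD line is slower, I will compare where cycle lengths overlap. If it is not, rate is an unlikely culprit. The diastolic explanation is still tentative, so I would measure hERG deactivation before claiming it.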